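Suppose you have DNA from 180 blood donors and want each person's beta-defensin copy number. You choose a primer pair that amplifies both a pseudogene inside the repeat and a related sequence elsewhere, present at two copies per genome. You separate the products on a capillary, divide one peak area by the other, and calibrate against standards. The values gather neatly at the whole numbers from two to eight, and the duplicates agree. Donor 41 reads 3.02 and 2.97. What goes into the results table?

For now, write "3 detected, 4 not excluded." You have counted the copies that your primers can amplify. A variant under one primer can silence an entire copy, so a donor with four lands in the middle of the three cluster every time. Pseudogenes collect poorly catalogued variants, and the stringent annealing that selects your paralogs is unforgiving of mismatches. Those neat clusters establish only precision.

The step that matters most is to measure other sites in the repeat, preferably in functional genes. Use multiplex ligation-dependent probe amplification, or about three paralog ratio tests with non-overlapping primer sites and different reference loci. Include your best-clustered donors, because no confidence filter can see this error.

Next, subtract one assay's calls from another's, keeping the sign. A group sitting consistently at minus one suggests dropout, and averaging would bury that clue. Losing one reference copy would, in principle, double the ratio instead.

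Amplify the discordant donors with primers outside the original sites, then clone and sequence. With N true copies, expect the variant in about one target clone in N, so high counts need many more clones. Check that variant clones fail under your assay conditions while normal clones amplify.

Now divide missed copies by total copies to get q. If variants are scattered randomly, the chance of undercounting a donor is 1 − (1 − q)^N. An illustrative q of 0.02 gives about 8% at four copies. Published evidence on frequency is limited, so measure your own.

Finally, compare your distribution with multi-marker results from similar populations, and inspect rejected calls, which may be disproportionately high ones.

Until independent markers agree, head the column "Copies detected by single-locus paralog ratio test" and add, "Not independently confirmed; primer-site variants can cause undercounting, usually by one copy." Donor 41 stays at three unless evidence says otherwise.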